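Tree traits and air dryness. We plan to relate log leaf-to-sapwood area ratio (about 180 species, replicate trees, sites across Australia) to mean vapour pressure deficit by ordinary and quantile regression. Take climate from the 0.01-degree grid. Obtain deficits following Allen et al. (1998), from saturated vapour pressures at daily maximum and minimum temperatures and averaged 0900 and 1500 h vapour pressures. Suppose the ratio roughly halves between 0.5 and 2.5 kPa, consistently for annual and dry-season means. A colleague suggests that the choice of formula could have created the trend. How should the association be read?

Let's start with what the Allen method was built for: estimating evaporation from well-watered reference grass. Our trees are nothing like that, but we aren't borrowing the crop assumptions. We use only the relation between temperature and saturation vapour pressure, which holds over any vegetation. The shortcut most likely to fail in dry country, treating minimum temperature as the dew point, doesn't arise because we have 0900 and 1500 h vapour pressures.

We do assume that two temperatures and two humidity readings represent the day. A daytime-weighted formula would give larger deficits, especially inland, and we might expect differences of roughly 10 to 30%. But our gradient is fivefold. To create the trend, the error would have to substantially reorder the sites in step with their leaf-to-sapwood ratios. Reasonable formulas mostly stretch the axis, changing the slope per kPa while leaving humid sites humid and dry sites dry. Local departures from the grid should mainly add scatter. Annual and dry-season means share a formula, so it is this size comparison, more than their agreement, that answers our colleague.

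So we read the association as real: trees in drier air carry less leaf per unit sapwood, about 30% less per kPa on this definition of deficit. That fits the need to supply more water to each unit of leaf as evaporative demand rises. Because rainfall, temperature and species composition change along the same gradient, we report it as a geographic association consistent with hydraulic adjustment, without assigning it to air dryness alone.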